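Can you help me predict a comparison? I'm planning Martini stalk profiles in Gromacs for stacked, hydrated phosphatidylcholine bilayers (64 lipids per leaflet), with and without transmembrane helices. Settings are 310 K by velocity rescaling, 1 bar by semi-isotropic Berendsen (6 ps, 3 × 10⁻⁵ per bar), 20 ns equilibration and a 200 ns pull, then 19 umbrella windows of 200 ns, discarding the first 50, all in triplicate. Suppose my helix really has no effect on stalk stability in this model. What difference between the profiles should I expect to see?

Expect essentially no difference in stalk free energy. With each profile zeroed at the flat bilayers, the stalk values should agree within sampling error, perhaps a few kJ/mol as a rough guide. The curves should overlap throughout unless the helix separately affects the barrier.

Berendsen coupling does suppress box fluctuations, but it maintains the mean pressure and lets the area relax, and your 6 ps coupling time is tiny beside 150 ns of sampling per window. Stalk cost comes mainly from dehydration and lipid rearrangement. Any small barostat bias is shared by both systems and should largely cancel. Use the spread among your triplicates to judge the remaining wiggles.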